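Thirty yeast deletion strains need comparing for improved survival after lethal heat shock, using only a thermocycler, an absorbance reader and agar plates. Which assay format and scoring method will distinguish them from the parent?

Heat shock small aliquots in the thermocycler, screen by spotting serial dilutions, and confirm hits by colony counts. Score each strain as the fraction surviving relative to its own unheated sample.

1. Calibrate on the parent first. Try 50 °C for 0, 5, 10, 20 and 30 minutes, and choose a time leaving about 1% alive, so that improvement is easy to see.
2. Grow all strains in YPD at 30 °C for at least four doublings to an OD600 of about 0.5. This matters most, because cells nearing stationary phase become far more heat resistant.
3. Adjust to equal OD and put 50 µL into PCR tubes, with the parent in several block positions. Heat for your chosen time and twice that, with the heated lid on, then cool to 25 °C. Keep unheated aliquots, and include parent pretreated at 37 °C for an hour as a positive control.
4. Resuspend, make tenfold dilutions and spot 5 µL of each onto well-dried YPD plates, with the parent on every plate. Read at two days and again at three or four, since survivors recover slowly.
5. Retest promising strains from three independent cultures on different days, spreading dilutions that give 30 to 300 colonies. Compare log10 surviving fractions with the parent's using ANOVA with day as a block and Dunnett's test.

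Spots reliably show roughly tenfold differences, while counts can resolve two- to threefold, so carry borderline strains forward too. If your reader incubates and shakes microplates, you can instead screen by the delay in outgrowth between heated and unheated samples. That saves plating but mixes survival with recovery time. Absorbance straight after heating won't work, because dead cells still scatter light.

Measure doubling times as well. Slow growers tend to be heat resistant in general, so the most interesting hits survive better while growing normally.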